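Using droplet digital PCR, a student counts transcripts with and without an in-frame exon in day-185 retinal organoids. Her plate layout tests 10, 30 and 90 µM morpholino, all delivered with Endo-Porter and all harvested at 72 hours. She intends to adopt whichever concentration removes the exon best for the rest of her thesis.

**What should she change first?**

She should extend the design to at least four weeks, comparing single and weekly doses near 10 µM. Skipping can develop slowly in mature organoids, so a 72-hour contest favors high concentrations, and toxicity becomes a concern from roughly 25 µM. Lactate dehydrogenase release should determine her working concentration.

**What should she calculate, and what might she see?**

Using Poisson-corrected copy numbers, she should calculate 100 × skipped / (skipped + full-length) each week, alongside same-age organoids given control oligo on the same feeding schedule. A weak start may grow to around one transcript in three after a single dose, or more than one in two after weekly doses. Evidence across exons and lines is lacking, so her series must test that expectation.

**What if week four is her best result but is still too low?**

She has not yet located the maximum. She should culture longer or add doses, while watching toxicity, before trying a stronger solution. Further gains are possible but not assured.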